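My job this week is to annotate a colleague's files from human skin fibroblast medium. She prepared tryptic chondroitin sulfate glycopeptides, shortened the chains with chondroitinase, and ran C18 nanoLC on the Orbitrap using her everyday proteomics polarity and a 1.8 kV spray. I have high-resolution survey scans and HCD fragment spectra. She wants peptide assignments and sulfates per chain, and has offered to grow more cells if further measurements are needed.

My instinct is to request a negative-mode repeat, since her fragments may show hardly any sulfate. But that loss belongs mainly to the collision cell, and the survey scan measures ions before fragmentation. Her positive files should answer both questions.

I'll get each peptide from HCD, then subtract its mass, 993.2809, and 379.1115 per extra disaccharide from the neutral precursor mass. Dividing the remainder by 79.9568 gives the sulfates.

Limited source loss has only been shown on one setup, so I'll check that decorin carries about one sulfate per GalNAc before telling her to skip the cultures.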